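Near pH 6, a gut bacterium can grow happily in 100 mM phosphate, yet that same buffer turns succinate from a mild stimulant into a strong inhibitor. Ionic strength may be responsible. I would have blamed the succinate alone.

I've also been reading about getting DNA into Ilyonectria fungi stripped of their walls. Transfer nearly fails with sorbitol as the osmotic support, but works with equally concentrated mannitol, and nobody knows why. In each case, something added in bulk to steady the conditions helps decide the outcome.

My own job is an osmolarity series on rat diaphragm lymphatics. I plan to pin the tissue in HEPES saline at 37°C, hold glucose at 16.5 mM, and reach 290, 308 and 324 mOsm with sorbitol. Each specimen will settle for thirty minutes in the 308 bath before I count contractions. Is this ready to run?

I too have a bulk ingredient whose innocence I'm assuming, though abundance can make a minor action large. My sorbitol stands where the phosphate and the fungal support stood. Those cases can't tell me the direction, but in this tissue it is known: replacing 33 mM glucose with sorbitol roughly halves frequency at unchanged osmolarity. My control would run about a fifth slow, and the changing dose would probably exaggerate both responses.

I'll use 1, 16.5 and 33 mM mannitol instead. Swapping alone won't do, because mannitol preserves frequency reliably for only about twenty minutes, which my settling period would exhaust. Since high glucose can itself suppress beating, I'll first compare my levels with 5 mM. Then I'll equilibrate in non-suppressive glucose-only solution, validate the mannitol control against it, and allow five minutes for baseline and fifteen for one test.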